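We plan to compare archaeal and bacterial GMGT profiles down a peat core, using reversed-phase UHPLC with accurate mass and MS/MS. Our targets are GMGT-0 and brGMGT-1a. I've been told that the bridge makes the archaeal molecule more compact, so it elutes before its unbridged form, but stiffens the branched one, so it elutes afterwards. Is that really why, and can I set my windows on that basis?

That explanation is only a possibility, as nobody knows why the two classes differ. What is observed is that isoprenoid GMGTs lead their unbridged equivalents by a few minutes, whereas brGMGT-1a, in marine particulate extracts on one reversed-phase method, forms a double peak about 0.4 and 0.7 minutes after brGDGT-1a. Its position has not been established for peat, so let your spectra set the window.

Search for GMGT-0 ahead of GDGT-0 as usual. For the branched pair, use mass windows near 3 ppm and anchor on brGDGT-1a at m/z 1022.010. Inspect m/z 1019.994 over the next minute first, then across the full chromatogram. Compare every candidate with published MS/MS spectra to separate brGMGT-1a from brGDGT-1b, whose formula is identical. Should none match clearly, run an extract known to contain brGMGT-1a before recording an absence.

Adopt the offsets of the peaks you confirm, and integrate all that qualify. Without response factors the areas won't give a true archaeal-to-bacterial ratio, so normalise to your internal standard and plot each lipid's own trend with depth.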